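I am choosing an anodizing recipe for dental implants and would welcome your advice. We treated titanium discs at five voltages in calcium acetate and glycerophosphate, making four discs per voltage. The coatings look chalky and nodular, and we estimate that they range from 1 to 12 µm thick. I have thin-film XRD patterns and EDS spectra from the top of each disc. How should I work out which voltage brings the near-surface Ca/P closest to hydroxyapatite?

Most people would pick the existing spectrum nearest 1.67. On rough anodized coatings, though, top-down ratios can exceed cross-section ratios by as much as 0.5 or so, flattering a calcium-poor coating and penalizing real apatite. The offset differs between coatings, so keep all five voltages in contention and measure polished sections.

Cut perpendicular to the surface, embed in conductive resin, grind, and finish with diamond and colloidal silica. Confirm that the outer edge survived. At 12 kV and 5,000–10,000×, scan from metal to resin on at least three discs per voltage, taking three points per micrometer on thick coatings and ten on thin ones.

The outer layer begins where titanium falls and calcium and phosphorus plateau. Average its outermost 2 µm, leaving out resin, pores and inner oxide. For your thinnest coatings, use 0.5 µm and expect some mixing. Divide each scan's mean calcium atomic percent by its mean phosphorus atomic percent, then rank the voltages, showing the spread.

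Evidence for this approach is limited, so see whether your XRD supports the winner. Publish the top-down values alongside, since polishing can wash out soluble calcium.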